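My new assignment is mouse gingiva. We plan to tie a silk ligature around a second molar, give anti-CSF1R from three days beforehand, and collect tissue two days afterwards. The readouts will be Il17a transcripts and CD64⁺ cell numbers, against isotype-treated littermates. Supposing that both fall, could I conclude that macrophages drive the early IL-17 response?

The word "macrophages" in that conclusion rests on molecules whose ownership was settled somewhere else. When a molecule has a second owner, whatever happens to that owner gets attributed to the first. Chromatin researchers meet this when they track the silencing complex HUSH through its subunit MPP8, which also binds the genome with other partners and can rise where HUSH is being lost.

If another gingival cell depends on CSF1R and carries CD64, my treatment and my verification would agree while both pointed at the wrong population. I would give macrophages credit for its work.

There is a precedent close by. In the acutely Candida-infected tongue, four days of blockade largely removes Langerin⁺ dendritic cells, which are CD64-high and supply IL-17-promoting cytokines. Langerin⁻ macrophage-like cells stay at about control numbers. The reason is unknown, so for gingiva this is only a suspicion.

As planned, I could claim only that the response is sensitive to CSF1R blockade. To learn what disappears, I'll divide CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b, check lineage with the dendritic cell factor Zbtb46, and separate incoming monocytes with Ly6C and CCR2. I'll take bead-based counts in both treatment groups, with and without ligatures.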